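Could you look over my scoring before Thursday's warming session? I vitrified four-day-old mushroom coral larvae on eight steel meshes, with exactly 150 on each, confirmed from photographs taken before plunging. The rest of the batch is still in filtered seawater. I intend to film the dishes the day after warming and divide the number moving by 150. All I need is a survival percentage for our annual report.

Measure your swimmers as well as counting them. Vitrified larvae can apparently break into pieces that look and swim like small normal larvae, so even an exact starting count can give inflated survival. Count only normally shaped bodies swimming forward. Photograph about 100, plus 100 untreated siblings of matching developmental age, and calculate V = (4/3)πb²c, where b and c are half the long and short axes. Evidence for splitting is limited, so let your own volumes guide you. If they fall well below controls, report your percentage as an upper bound on survival, alongside the median volume ratio.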